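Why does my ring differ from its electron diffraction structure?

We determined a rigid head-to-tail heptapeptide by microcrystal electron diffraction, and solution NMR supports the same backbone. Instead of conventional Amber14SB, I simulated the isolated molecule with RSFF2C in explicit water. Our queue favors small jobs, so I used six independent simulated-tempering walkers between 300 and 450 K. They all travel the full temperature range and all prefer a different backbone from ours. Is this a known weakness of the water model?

Traveling through temperatures does not guarantee traveling through conformations. RSFF2C derives from Amber14SB, and with either one a ring can stay caught where the exit needs simultaneous ψ flips at neighboring residues. Repeated replica exchange can suffer from this even at 455 K, and your walkers likewise share one set of barriers.

Find the dihedrals that distinguish the two backbones and count transitions each way. Then widen the temperature range, leaving the energy function alone, until you see many round trips between the shapes. Does the unwanted one lose weight at 300 K? That would implicate kinetics. Cross-check with hot replica exchange, and separately compare Amber14SB with and without Amber96 ψ parameters. If the unwanted shape stays on top while interconverting freely, you can reasonably blame the model, though not necessarily its water. This trap has been characterized in very little detail across peptides, so your own traces matter.

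For a best structural guess, cluster an evenly weighted mixture of 300 K frames from several force fields and samplers. Their wrong answers tend to scatter, leaving the recurring native structure as the largest group.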